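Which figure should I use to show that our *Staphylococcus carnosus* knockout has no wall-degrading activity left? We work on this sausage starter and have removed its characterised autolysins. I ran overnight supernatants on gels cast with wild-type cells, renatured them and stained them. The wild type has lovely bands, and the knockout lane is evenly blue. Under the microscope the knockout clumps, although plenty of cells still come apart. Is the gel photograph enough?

Bands form where digested wall leaves the gel. Tightly cross-linked wall can probably survive some cutting, so your photograph cannot establish absence.

Repeat with autoclaved, exponential-phase cells of a poorly cross-linked mutant of your own strain, verified by muropeptide analysis. Another strain's walls might suit the enzyme less. Cast acid-stripped and unstripped portions separately, because removing teichoic acids can improve digestion of staphylococcal walls, yet some enzymes need wall polymers.

Weakening has support from just one enzyme in another species, so check its effect against wild-type cells prepared identically.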